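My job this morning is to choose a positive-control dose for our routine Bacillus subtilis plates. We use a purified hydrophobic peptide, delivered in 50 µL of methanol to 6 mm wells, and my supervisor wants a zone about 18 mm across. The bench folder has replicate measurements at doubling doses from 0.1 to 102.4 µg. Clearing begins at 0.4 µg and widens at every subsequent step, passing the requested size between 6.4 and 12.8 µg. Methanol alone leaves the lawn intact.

A hydrophobic peptide in methanol can give zones that shrink or disappear as loading increases, and a rising curve would then mislead me. Here, though, the folder already covers three orders of magnitude, and the zones keep growing right to the top. There is no decline in this range, and my target sits comfortably inside it. I can interpolate in the usual way.

First I will turn each diameter into the width of the clear ring by subtracting the 6 mm well and halving the remainder. I will square those widths and plot them against the base-ten logarithm of dose. The low-dose blanks will stay on the graph, although I will fit only the measurable zones.

Next I will fit the line w² = a + b log₁₀(m), where w is ring width in millimeters and m is micrograms per well. I will look at the residuals as I would for any calibration. If the plot bends, interpolating between the two doses that bracket my target will be adequate.

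An 18 mm zone has a ring width of 6 mm, so I need w² = 36. The dose is therefore m = 10^((36 − a)/b). It should land between 6.4 and 12.8 µg, which gives me an easy check on the arithmetic.

I will round that to a convenient amount and divide by 50 µL to get the working concentration in µg/µL, numerically the same as mg/mL. Then I will make up the solution in methanol and confirm the diameter on three plates, keeping our normal agar depth, inoculum and incubation.

Finally, I will write the dose, volume and observed spread into the bench protocol, noting that the calibration holds for this strain, these conditions and the doses already measured.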